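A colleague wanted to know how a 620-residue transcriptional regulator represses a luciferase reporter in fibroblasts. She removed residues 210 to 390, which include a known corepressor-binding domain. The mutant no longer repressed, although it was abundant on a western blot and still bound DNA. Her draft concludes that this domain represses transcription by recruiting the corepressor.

So far, the draft can say only that the mutant is inactive. Removing about 180 residues can disable an intact segment next door, and neither abundance nor DNA binding excludes that.

She should cover the interval and both flanks with gapless deletions of 10 to 25 residues. She should also trim the same isoform from each end to find the smallest tagged fragment that represses with the original specificity. Each construct is scored as (mutant − empty vector)/(wild type − empty vector), within one experiment.

An inactivating small deletion inside the domain would support her assignment. If only a flanking deletion stops repression, and a fragment carrying that flank represses without the domain, the activity belongs to the flank.

Any required segment then needs same-length scrambled or unrelated replacements, tested separately for each activity. If repression survives, the segment probably supplies spacing.

The corepressor comes last. Its binding site should match the mapped segment, and repression that survives several small mutations confirmed to prevent binding would argue against it.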